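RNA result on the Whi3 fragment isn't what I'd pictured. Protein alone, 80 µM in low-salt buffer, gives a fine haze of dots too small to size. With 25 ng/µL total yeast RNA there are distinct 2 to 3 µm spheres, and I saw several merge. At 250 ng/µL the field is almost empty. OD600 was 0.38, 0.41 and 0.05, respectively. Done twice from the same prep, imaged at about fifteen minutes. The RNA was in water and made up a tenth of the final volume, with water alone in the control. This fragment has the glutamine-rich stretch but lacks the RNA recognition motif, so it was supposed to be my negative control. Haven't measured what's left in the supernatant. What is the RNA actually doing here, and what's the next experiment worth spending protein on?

This looks like reentrant condensation driven by nonspecific RNA binding, which doesn't need an RRM. A little RNA bridges positive patches on the protein, while an excess overcharges the complexes and disperses them. Check the fragment's net charge, including any tag. The similar ODs of 0.38 and 0.41 needn't mean similar amounts of condensate, because turbidity also depends on size. RNA may be recruiting more protein, or turning arrested clusters into liquid that can fuse.

I'd spend the protein on one RNA titration with a pelleting readout:

1. Make 20 µL reactions at 80 µM with 0, 10, 25, 50, 100 and 250 ng/µL RNA, keeping the added water constant. Repeat 0 and 25 with an extra 150 mM NaCl.
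2. At fifteen minutes, image a few microlitres and spin the rest at about 16,000 g for ten minutes at the assay temperature.
3. Run equivalent supernatant and pellet fractions on SDS-PAGE, since RNA interferes with A280.
4. Make one extra sample at 25 ng/µL, let droplets form, then raise it to 250 with a small volume of concentrated RNA.

If soluble protein falls and then rises across the series, RNA first promotes and then suppresses condensation. If it is unchanged between 0 and 25, low RNA mainly changes how the material coarsens. Rapid clearing of the extra sample confirms reversible dissolution, and loss of the RNA effect in salt supports electrostatic binding. Keep the timing strict, because glutamine-rich condensates can harden and resist dissolving.

If the results don't fit, ethanol precipitate and wash the RNA to remove carried-over salt, or try poly(U), which also tests whether sequence matters. An RNA stain will show whether it enters the spheres.

The fragment still controls for RRM-dependent effects, but can't serve as your RNA-insensitive control. For specificity, compare it with the RRM-containing protein near physiological salt, using a target such as CLN3 RNA.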